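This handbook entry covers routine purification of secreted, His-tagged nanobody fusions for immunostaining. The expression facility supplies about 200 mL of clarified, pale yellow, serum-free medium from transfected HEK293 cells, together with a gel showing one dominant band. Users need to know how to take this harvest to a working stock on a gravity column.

Such harvests arise when cells export the product into medium already tinted by components such as riboflavin. Tightly bound yellow pigment requiring an LDAO detergent wash is a concern with methanol-induced Pichia. These cultures are HEK293, so ordinary purification applies.

1. Dialyze against PBS and load onto Ni-NTA, because untreated medium can hinder capture.
2. Wash with 20 column volumes of buffer containing 20 mM imidazole to displace weak binders.
3. Elute with 300 mM imidazole, which competes with the tag.
4. Desalt to remove imidazole, and confirm purity by SDS-PAGE.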